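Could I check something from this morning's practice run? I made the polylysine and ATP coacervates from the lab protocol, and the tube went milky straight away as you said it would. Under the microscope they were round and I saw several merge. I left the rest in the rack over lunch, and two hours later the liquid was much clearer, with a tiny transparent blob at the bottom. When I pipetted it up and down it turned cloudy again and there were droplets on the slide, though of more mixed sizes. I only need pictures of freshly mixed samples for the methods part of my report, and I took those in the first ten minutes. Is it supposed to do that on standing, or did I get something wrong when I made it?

Yes, it's supposed to do that, and nothing you describe suggests a mistake. The droplets are denser than the liquid around them, so they merge and sink on standing. The transparent blob is the coacervate collected into one drop, and it looks clear because there are no longer lots of little surfaces to scatter light. Pipetting breaks it up unevenly, which explains the mixed sizes.

Your pictures from the first ten minutes are the right ones for the report. Just state how soon after mixing you took them, and add a scale bar. If you need more, make a fresh mix and image it after the same interval, since the droplets grow with time.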